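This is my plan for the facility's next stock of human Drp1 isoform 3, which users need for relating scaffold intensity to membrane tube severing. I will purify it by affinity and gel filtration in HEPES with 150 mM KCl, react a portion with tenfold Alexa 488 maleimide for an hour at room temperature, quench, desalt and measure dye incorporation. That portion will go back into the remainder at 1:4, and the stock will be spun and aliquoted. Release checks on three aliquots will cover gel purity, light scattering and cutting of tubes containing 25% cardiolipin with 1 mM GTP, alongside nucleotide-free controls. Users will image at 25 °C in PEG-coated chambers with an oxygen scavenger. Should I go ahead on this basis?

My users will treat fluorescence as a measure of working Drp1, which assumes that labelled and unlabelled molecules behave alike. The labelled portion, however, will have spent an hour at room temperature with tenfold maleimide and then been desalted. Drp1 has several native cysteines, so I risk modifying more than one per molecule and impairing assembly or GTP turnover. I don't know that this will happen, since labs report mixed results with labelled Drp1, and dye incorporation alone won't tell me.

Would my release checks catch it? The gel should reveal degradation, and spinning followed by light scattering should deal with gross aggregation. Nucleotide-free controls should expose tubes breaking through illumination or handling, which the scavenger and PEG coating already make less likely. The cardiolipin content and GTP concentration are reasonable for severing, so I see no need to alter the assay conditions.

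The gap is that about four fifths of the final stock never met the dye. That majority could cut tubes even if every fluorescent molecule were inactive, and all three aliquots would pass because they come from one mixture. If labelled protein joins scaffolds poorly, users will underestimate scaffold size. If it joins but hinders constriction, they will overestimate how much Drp1 severing requires. Comparing the blend with and without GTP reveals neither problem, and once I pool everything I lose the material needed to find out.

I'll go ahead with the purification, but label only a small pilot portion and hold off pooling. I'll compare that labelled protein on its own, the 1:4 blend and unlabelled protein taken through the same incubation and desalting, measuring severing rates at one matched, subsaturating concentration on the same lipid preparation. If the rates agree within replicate scatter, I'll label and pool as planned. If labelling clearly slows cutting, I'll drop to about twofold dye for a shorter time on ice, and release the stock only once it passes that comparison.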